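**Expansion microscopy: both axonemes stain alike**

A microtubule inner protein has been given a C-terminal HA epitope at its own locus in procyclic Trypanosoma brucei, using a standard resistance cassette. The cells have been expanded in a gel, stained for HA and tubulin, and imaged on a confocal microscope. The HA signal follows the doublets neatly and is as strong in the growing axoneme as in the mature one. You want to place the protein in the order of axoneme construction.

Calling this an early component now could put a late protein at the wrong end of the sequence. A C-terminal fusion can reach the right structure at the wrong time, perhaps because the cassette displaces the regulatory 3′ untranslated region (UTR), or because the tag alters binding. Finer resolution cannot reveal this, and a small epitope cassette still displaces the UTR.

**Check.** Build a second line with HA at the N-terminus and the native 3′ UTR intact. Expand and stain both lines together. In each dividing cell, measure background-corrected HA signal per unit length, and divide the posterior, growing axoneme's value by the mature one's. Graph this against growing axoneme length, corrected for expansion, for each line.

**Interpretation.** Values around one in both lines support early entry. Low values in the N-terminal line alone suggest that the first construct concealed late entry. Either tag can interfere, so settle a conflict by staining unmodified cells with an antibody against the protein itself.

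**Limits.** Evidence for this artefact is sparse, and its frequency with any tag is unknown.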